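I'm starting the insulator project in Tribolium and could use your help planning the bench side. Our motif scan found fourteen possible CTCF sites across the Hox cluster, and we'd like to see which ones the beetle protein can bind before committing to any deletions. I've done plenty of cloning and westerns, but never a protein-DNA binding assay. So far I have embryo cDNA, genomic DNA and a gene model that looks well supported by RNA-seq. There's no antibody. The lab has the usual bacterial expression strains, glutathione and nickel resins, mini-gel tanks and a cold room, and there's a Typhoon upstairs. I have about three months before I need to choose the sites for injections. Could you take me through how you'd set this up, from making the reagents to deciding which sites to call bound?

I'd use fluorescent gel shifts (EMSAs) with recombinant protein, which need no antibody. Clone full-length CTCF from your cDNA as a GST fusion and sequence it. The zinc fingers of Drosophila CTCF alone can miss sites that the whole protein binds, and bacteria can make enough active full-length fly protein for gel shifts. The beetle protein may differ, so also clone the entire finger array, plus about 15 residues on either side, to compare at equal molarity.

Induce BL21 or Rosetta with 0.2 mM IPTG overnight at 18°C, adding 100 µM zinc sulfate. Purify on glutathione resin with a 1 M NaCl wash to remove bacterial DNA, check on a gel that it's intact and freeze aliquots in 10% glycerol. Avoid EDTA throughout, since it strips the zinc. If the protein is insoluble, switch to MBP.

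Order 60 bp duplexes centred on each motif, with a shared extension for annealing one Cy5 oligo to save money. Use the Drosophila Fab-8 CTCF site as a likely positive control, and scrambled DNA and GST alone as negatives.

Mix 2 nM probe with 0 to 500 nM protein in 20 µL of 20 mM HEPES pH 7.5, 100 mM KCl, 2 mM MgCl2, 20 µM zinc sulfate, 1 mM DTT, 5% glycerol and 0.1 mg/mL BSA, with 200 ng poly(dI-dC). After 30 minutes at room temperature, load a pre-run native gel in 0.5× Tris-borate, using 3.5% acrylamide for the large full-length complexes or 5% for the fingers. Run at 100 V for about an hour in the cold room and scan on the Typhoon. Keep tracking dye in a spare lane because it fluoresces.

Optimise on Fab-8, screen all fourteen with full-length protein at three concentrations, then titrate the hits. Call a site bound if it gives a discrete, dose-dependent shift with two preps, and a 100-fold excess of unlabelled site competes while a motif mutant doesn't. No shift with the fingers alone is inconclusive. Call a site negative only if it stays unshifted across a full-length titration that shifts your positive control.

Allow a month for reagents, a month for binding and a month for setbacks. Choose deletions by affinity, conservation and position, since binding in vitro doesn't establish occupancy or insulation in embryos. Sequence those sites in your injection strain before designing guides.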